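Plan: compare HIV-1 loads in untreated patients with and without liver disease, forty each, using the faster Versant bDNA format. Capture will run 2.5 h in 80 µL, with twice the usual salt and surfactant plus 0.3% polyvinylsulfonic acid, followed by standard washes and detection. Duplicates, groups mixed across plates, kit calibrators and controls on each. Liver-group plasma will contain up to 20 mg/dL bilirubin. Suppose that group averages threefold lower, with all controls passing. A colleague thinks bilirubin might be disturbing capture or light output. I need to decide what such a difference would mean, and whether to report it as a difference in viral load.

I start with what makes the light. Alkaline phosphatase, held on the well through a chain of probes bound to viral RNA, turns over a chemiluminescent substrate. If the groups really had equal loads, something in the liver-group plasma would have to remove about two thirds of that signal on average. Kit controls would not reveal this, because they lack the patients' plasma.

Could bilirubin absorb the light? It absorbs blue light strongly, and 20 mg/dL is about 340 µM, so I would worry if the plasma were present at reading. However, the standard preparation pellets the virus and discards nearly all the plasma, and the wells are washed after capture and again before substrate is added. The traces remaining should be far too small to cause a threefold loss.

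Could it disturb capture instead? Bilirubin is mostly albumin-bound or present as soluble conjugates, so it largely leaves with the supernatant. The remainder meets protease and detergent, and it has no evident way to prevent base pairing. A shorter incubation could be more sensitive to anything that slows hybridization, but extra surfactant should help disperse residual pigment and lipid, and both groups get the same chemistry.

I also think of the raised alkaline phosphatase in cholestatic plasma, since it could mimic the label. It faces the same removal, digestion and washing, and any survivor would raise the apparent load, which is the wrong direction.

I would read the result as a real difference of about 0.5 log10 in plasma HIV-1 RNA and report it as a lower viral load in the liver group, with its confidence interval and a description of the modified assay. Bilirubin interference is an unlikely explanation and need not delay reporting. The finding is an association, so it would not by itself show that liver disease lowers viral load.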